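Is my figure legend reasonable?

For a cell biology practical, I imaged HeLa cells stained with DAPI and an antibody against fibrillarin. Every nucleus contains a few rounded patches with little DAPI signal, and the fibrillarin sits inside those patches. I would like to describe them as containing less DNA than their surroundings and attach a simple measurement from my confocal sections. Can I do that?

Most people would start by comparing DAPI inside and outside the patches, and here that is right. The reading fails for Tetrahymena Pdd1p bodies, which are DAPI-dim but probably DNA-rich, judging by anti-DNA antibody staining and FISH. An unidentified dim compartment would also deserve an independent label. Your fibrillarin, however, identifies nucleoli, which really are DNA-poor. Outline them, subtract background from the nucleolar and nucleoplasmic means, and divide the first by the second. Report that as relative DAPI intensity, and keep your legend.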